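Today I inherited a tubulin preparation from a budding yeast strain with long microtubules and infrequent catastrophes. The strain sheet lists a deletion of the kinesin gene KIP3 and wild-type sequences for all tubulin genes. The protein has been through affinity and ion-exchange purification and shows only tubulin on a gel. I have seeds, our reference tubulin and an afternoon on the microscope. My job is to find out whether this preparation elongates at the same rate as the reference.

Rare catastrophes make me ask whether our normal concentrations will work. They can fail when a mutation in tubulin itself favors assembly so strongly that the protein polymerizes or aggregates away from the seeds. For such a protein, I would dilute well below the wild-type range, keeping a 1:1 blend with wild type in reserve.

This strain's tubulin genes are wild type, though. It lacks a kinesin that promotes catastrophe, which accounts for the cells' appearance, and neither purified preparation should contain that kinesin anyway. I have no reason to expect a shifted working range, so I will run the routine comparison.

I will load each preparation by itself at 0.5, 0.7 and 0.9 µM, with the same seeds, buffer and temperature. Then I will fit growth rate against concentration as v = kC − b and compare both the slopes and the rates at each concentration. Spare chambers will go to independent repeats. I expect agreement, and if the preparations differ, I will first check their concentrations and handling.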